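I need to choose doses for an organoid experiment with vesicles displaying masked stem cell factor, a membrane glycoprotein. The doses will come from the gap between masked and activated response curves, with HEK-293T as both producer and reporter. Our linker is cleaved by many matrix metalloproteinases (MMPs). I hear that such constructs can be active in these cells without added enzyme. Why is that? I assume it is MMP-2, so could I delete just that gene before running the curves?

The cells' own MMPs cut the linker, and they can make a masked glycoprotein almost as active as an unmasked one. That much is established, but the responsible enzyme is unknown. MMP-2, -11, -15, -16 and -17 all have relatively abundant mRNA in HEK-293T, and deleting only MMP-2 has not been shown to suffice. Such cleavage would narrow the gap between your curves and distort your dose choice.

Labs disagree on this effect, so first compare equal amounts of undigested construct, unmasked protein and a length-matched 3C protease linker version. Compute leak as (undigested − mock)/(unmasked − mock), and confirm that digestion restores signalling.

If leak is acceptable, take your doses from the ordinary cells. If the 3C version leaks too, fix the mask first. If only the MMP version leaks, titrate marimastat during production and readout, removing it before digestion. If too much activity remains, knock out all five genes, make and assay the vesicles in those cells, and set your organoid doses from the new curves.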